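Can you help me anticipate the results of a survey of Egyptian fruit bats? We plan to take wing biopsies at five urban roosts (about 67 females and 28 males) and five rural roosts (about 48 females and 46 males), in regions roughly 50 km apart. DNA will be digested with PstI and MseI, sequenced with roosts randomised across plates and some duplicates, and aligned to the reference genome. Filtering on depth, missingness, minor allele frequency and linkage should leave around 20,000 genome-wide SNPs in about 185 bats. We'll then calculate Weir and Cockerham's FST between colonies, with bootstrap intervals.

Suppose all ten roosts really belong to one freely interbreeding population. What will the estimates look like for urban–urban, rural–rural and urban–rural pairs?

I'll start with the DNA in the biopsies. Under free interbreeding, both sexes and all roosts draw on the same autosomal allele frequencies. But the urban sample is about 29% male and the rural one 49%, so I need to follow the sex chromosomes.

Digestion samples X and Y fragments along with everything else. Restriction-site dropout should affect all roosts alike, and randomised plates keep sequencing effects from tracking habitat. At alignment, ordinary X reads go where they belong. Males get called as homozygotes, but their expected allele frequencies match those of females, so that creates no habitat difference. Y reads may be discarded, map to the Y and fail the missingness filter, or mismap to similar X or autosomal sequence. That last route produces false SNPs, heterozygous in every male, which could survive filtering.

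How much would they add? Their frequency would be half the male fraction, about 0.15 in urban bats and 0.24 in rural bats, giving an FST of roughly 0.03 at those sites. Even if they made up a generous 1% of the panel, I get only about 0.0003 overall, and linkage pruning may reduce that further. To reach even 0.005, they would need to be around a sixth of all markers, which is implausible. They could separate the sexes on a PCA or nudge a narrow bootstrap interval above zero, so I'd drop them, but they won't produce meaningful differentiation.

Finally, the estimator corrects for sampling about 18 or 19 bats per roost, leaving small scatter on either side of zero.

I therefore expect urban–urban, rural–rural and urban–rural estimates all to sit near zero, mostly within a few thousandths, with some slightly negative. Most intervals should include or lie very close to zero, and the three sets should overlap, with no appreciable urban–rural excess.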